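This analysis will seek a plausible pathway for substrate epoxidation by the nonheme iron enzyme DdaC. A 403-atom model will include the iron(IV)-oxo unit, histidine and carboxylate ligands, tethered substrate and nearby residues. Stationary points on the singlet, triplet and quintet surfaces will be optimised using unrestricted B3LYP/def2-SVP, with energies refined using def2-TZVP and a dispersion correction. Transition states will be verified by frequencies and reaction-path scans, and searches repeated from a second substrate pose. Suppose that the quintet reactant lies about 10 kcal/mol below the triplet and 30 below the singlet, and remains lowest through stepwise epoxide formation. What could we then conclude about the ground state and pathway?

An iron(IV)-oxo centre has four d electrons, and the weak field of histidine and carboxylate ligands generally favours leaving all four unpaired. Exchange stabilisation also tends to favour this quintet state as the oxo group attacks a substrate. B3LYP spin gaps can be wrong by several kcal/mol, but reversing a gap of 10 would require an unusually large error against the ordering expected for these ligands. The singlet, at 30, is well out of reach.

We will therefore assign a quintet ground state to the reactant. Because the quintet remains lowest throughout, we will describe epoxidation as proceeding on that surface, with no need to invoke spin crossover. The first C–O bond forms to give an intermediate, whose ring closure yields the epoxide and iron(II). Frequencies and path scans will establish that the transition states connect these minima, and agreement from the second pose will show that the result extends beyond one starting geometry. Together, these results would support stepwise quintet epoxidation as a plausible pathway for DdaC.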